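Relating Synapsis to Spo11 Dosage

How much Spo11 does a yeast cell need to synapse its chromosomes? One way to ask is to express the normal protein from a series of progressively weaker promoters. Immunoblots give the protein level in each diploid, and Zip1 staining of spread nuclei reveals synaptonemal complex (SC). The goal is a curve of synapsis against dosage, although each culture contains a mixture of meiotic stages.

Collecting cells at an ndt80 block can reshape this curve. During prolonged arrest, some strains with little Spo11 activity progress from rare SC to SC in most nuclei, probably by accumulating breaks. Others gain little, so no common correction applies, and a wild-type control conceals the problem.

Use isogenic NDT80 diploids at one temperature, and locate each strain's peak of Red1 staining and SC with a time course. At that peak, select at least 100 nuclei by Red1, which marks prophase without extending it. Score zero or one Zip1 line as negative, two or more as partial, and lines throughout as full. Plot (partial + full) / Red1-positive nuclei against dosage, together with full / (partial + full). Confirm the trend at adjacent times and against physically measured crossovers in unarrested cultures.

The evidence for this bias comes from spo11 hypomorphs under long, cold arrest in one slow background. Its size for promoter series or brief SK1 arrests is uncertain, and can be checked by running arrested and unarrested strains side by side.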